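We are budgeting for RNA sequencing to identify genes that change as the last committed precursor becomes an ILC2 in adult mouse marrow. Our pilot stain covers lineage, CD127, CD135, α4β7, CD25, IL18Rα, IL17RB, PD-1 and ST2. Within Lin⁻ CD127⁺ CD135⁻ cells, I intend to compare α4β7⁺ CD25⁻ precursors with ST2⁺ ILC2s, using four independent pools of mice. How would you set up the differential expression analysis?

Fix the precursor sample first, because it determines what your gene list means. Cells downregulate α4β7 while gaining IL17RB, so your tube would favor earlier progenitors and miss many immediate precursors. It could also admit CD25⁻ ILC2s. Changes that accompany commitment would then be wrongly assigned to the last step.

1. From each pool, sort live Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ singlets, leaving α4β7 and CD25 ungated. IL18Rα belongs in this definition because it is retained through commitment and goes away only after ST2 appears.
2. Collect ST2⁺ ILC2s from the same pool, whatever their IL18Rα level.
3. Prepare low-input libraries from matched cell numbers, processing both stages together.
4. Analyze raw counts in DESeq2 with the design `~ pool + stage`, and test the stage effect with false discovery rate control.

Before paying for libraries, regate your pilot to estimate yield and confirm that these precursors are low for α4β7. Their position just before ILC2s is not firmly established, so culture a spare portion to check that it produces ILC2s.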